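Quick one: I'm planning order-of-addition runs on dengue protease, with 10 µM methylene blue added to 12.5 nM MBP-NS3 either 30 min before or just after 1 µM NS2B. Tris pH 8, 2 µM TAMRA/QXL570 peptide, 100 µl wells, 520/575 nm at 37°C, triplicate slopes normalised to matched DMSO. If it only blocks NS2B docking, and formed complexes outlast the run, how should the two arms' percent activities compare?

Methylene blue absorbs somewhat at 575 nm, so it could dim the cleaved TAMRA product. At 10 µM over a path of about 3 mm, the loss is roughly 10%, and collisional quenching is negligible. DMSO normalisation leaves this loss in, but both arms contain the same dye, so it cannot create a gap between them. Cleaved peptide with and without dye gives the correction.

The dye also generates singlet oxygen under light, which can oxidise histidine and tryptophan in NS3. The dye-first arm gets 30 extra minutes of exposure, so bright lighting could imitate a docking block, while a covered plate makes this minor. Losses of uncomplexed NS3 to plastic or unfolding during that wait should largely cancel against DMSO wells on the same schedule.

Timing also matters, because stable complexes need not form instantly. With an 80-fold excess of NS2B at 1 µM, assembly plausibly takes seconds to minutes, so the dye should follow once it is complete. Conversely, NS2B will gradually capture any NS3 that releases the dye, so inhibition in the dye-first arm may fade, making early slopes the most informative.

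Under the stated model, the dye-first arm should show lower percent activity, while the NS2B-first arm should stay near 100%, or roughly 90% before optical correction. The size of the gap depends on the dye's occupancy and residence time on NS3. Preincubate in the dark and allow NS2B a few minutes to dock in the second arm.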